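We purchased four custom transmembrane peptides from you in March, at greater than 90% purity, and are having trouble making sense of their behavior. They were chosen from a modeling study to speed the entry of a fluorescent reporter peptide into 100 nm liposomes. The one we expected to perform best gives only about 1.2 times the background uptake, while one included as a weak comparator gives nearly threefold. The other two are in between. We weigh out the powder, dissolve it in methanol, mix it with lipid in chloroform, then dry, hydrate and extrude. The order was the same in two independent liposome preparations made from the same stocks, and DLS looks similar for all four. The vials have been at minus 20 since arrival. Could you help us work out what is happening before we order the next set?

The likeliest cause is that different amounts of each peptide reach the membrane. Both preparations shared stocks, and DLS would not reveal this.

1. Check the stocks first. Powder weight includes counterions and water, and hydrophobic peptides may dissolve incompletely in methanol. Spin each stock and quantify the supernatant by A280 (with Trp or Tyr) or amino acid analysis. Remake low stocks in HFIP or TFE.
2. Measure peptide per lipid before and after extrusion, using HPLC and a phosphate assay, since aggregates stay on the filter. Retest at matched loading.
3. Test dye leakage, since the comparator may simply damage membranes.

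If the ranking survives, the model is probably misranking them, so base your next order on the best nonleaky performer. Send us the lot numbers so we can review the HPLC and mass data.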